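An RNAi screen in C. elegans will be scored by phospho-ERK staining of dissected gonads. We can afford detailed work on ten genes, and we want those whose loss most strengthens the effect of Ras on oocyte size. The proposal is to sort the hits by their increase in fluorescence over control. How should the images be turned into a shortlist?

Start with what generates fluorescence: the local balance of ERK phosphorylation and dephosphorylation. Oocyte size also depends on what happens downstream. A knockdown can change both, so fluorescence need not rank output correctly, even in sign.

Deleting rskn-1 demonstrates this. Loop staining rises, yet activated Ras's small oocytes are suppressed at 25 °C, and weak mpk-1 oocytes grow larger at 20 °C. My own view is that RSKN-1 serves as both a feedback brake and an effector.

Three requirements follow. First, averaging hides location, so score early pachytene, midpachytene, loop and proximal oocytes individually. Second, direction must come from output, so cross mutants of the hits into let-60(ga89ts) and mpk-1(ga111ts). Third, interactions can depend on temperature, so measure at 20 °C and after 24 hours at 25 °C from mid-L4.

For each background and temperature, calculate D = mean double-mutant oocyte size − mean background-mutant oocyte size. Negative values suggest enhancement of Ras output, provided the hit alone does not explain the shrinkage. Even lip-1 needs testing, as accounts of its effect conflict.

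Use fluorescence to nominate candidates, and award the ten places by these interactions.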